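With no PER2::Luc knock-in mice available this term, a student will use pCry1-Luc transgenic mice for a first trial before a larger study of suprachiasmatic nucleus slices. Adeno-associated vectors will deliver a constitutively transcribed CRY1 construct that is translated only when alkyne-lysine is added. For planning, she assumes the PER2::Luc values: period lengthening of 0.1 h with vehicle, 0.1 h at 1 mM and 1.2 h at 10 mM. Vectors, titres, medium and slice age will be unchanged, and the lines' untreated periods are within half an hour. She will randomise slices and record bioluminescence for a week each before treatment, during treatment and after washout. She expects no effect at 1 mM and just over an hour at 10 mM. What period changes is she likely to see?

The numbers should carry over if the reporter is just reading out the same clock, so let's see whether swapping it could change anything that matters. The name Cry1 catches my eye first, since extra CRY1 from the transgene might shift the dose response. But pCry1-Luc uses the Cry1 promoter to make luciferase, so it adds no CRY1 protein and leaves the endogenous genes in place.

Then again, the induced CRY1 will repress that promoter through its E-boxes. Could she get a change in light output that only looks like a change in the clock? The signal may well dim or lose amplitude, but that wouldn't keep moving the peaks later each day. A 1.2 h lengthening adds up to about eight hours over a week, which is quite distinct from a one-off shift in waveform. So a steady drift in the peaks would be real, though strong repression could leave some slices too flat to fit.

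I've only examined the line she's moving to, however. Was the reporter behind her planning values itself a bystander? PER2::Luc replaces PER2 with a fusion protein, and PER2 binds the very protein she's adding. Her numbers describe extra CRY1 meeting a modified partner, whereas her slices will have the native one. Matching vectors and titres should match the CRY1 supply, and similar untreated periods show similar resting speeds, but neither says how far each clock moves when pushed.

I can't get the direction or size from that argument. It had to be shown experimentally that pCry1-Luc slices tend to respond more strongly. The comparison rests on limited evidence, and the fusion is only a candidate explanation.

She should expect almost nothing with vehicle, real lengthening approaching an hour at 1 mM, and up to about double her planned figure at 10 mM, reversing on washout. I'd run the trial with 1 mM treated as an active dose and a few spare slices at 10 mM. Comparing each dose with vehicle will show whether the extra sensitivity holds in her hands.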